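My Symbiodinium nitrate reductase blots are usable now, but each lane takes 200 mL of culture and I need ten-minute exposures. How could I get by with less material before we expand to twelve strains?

I would start by inducing the enzyme, if you don't already, because Symbiodinium growing steadily on nitrate often contains very little. Then work on cell breakage and extract volume, because much of the protein often stays in unbroken cells. Getting down to 25 to 50 mL is a reasonable target.

- Move exponentially growing cells into nitrogen-free medium for four days, then add 500 µM nitrate in the light, without ammonium. Starved cells accumulate the enzyme quickly, so harvest at 3 and 6 hours and process promptly.

- Pellet 50 mL, transfer it to a small screw-cap tube, and bead-beat in 100 to 150 µL of buffer with protease inhibitors and 0.5 mm glass beads. Try five 30-second bursts with cooling between, and look for at least 80% breakage under the microscope.

- Switch to a high-sensitivity chemiluminescent substrate, often the easiest severalfold gain. Dilute the secondary as its instructions recommend, and incubate the primary overnight at 4 °C.

- Use narrow wells, such as a 15-well comb, to concentrate the band. If extracts remain dilute, precipitate them with TCA and acetone and redissolve in 20 µL.

Test the changes on one blot, loading the equivalent of 50, 25 and 12 mL beside your current preparation. Choose the smallest amount that gives a clear band in the linear range, then harvest double that to allow for weaker strains.

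When you expand, check breakage and induction timing in every strain and put a pooled reference on each gel. Antibody binding may vary between strains, so comparisons within a strain will be the safest. If your question concerns levels during steady growth, use induced cells only as the positive control.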